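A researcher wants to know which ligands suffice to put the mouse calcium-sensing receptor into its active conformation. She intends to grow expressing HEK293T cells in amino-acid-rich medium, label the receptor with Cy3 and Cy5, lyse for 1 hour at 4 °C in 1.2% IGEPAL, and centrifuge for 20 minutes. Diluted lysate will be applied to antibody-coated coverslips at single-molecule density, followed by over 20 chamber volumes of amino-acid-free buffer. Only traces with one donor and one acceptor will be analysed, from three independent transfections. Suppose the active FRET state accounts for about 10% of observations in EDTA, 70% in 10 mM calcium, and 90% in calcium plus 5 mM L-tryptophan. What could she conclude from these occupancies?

The reading depends on whether the calcium-only sample is really free of amino acids. Washing immobilized receptors works for ligands that exchange quickly, and this receptor has been bathed in amino acids that bind inside a closable cleft, so carryover deserves a thought.

However, ordinary amino acids act on it at high micromolar to millimolar concentrations, which implies release within seconds or less. Your receptors spend at least 80 minutes in lysate, are diluted, and then receive over 20 chamber volumes of clean buffer. At single-molecule density they provide almost no reservoir for rebinding. Cleft closure can slow release, and a tighter-binding derivative is not strictly excluded, but explaining 70% occupancy would require most receptors to retain ligand throughout. That is unlikely for a receptor that reopens readily. The low EDTA occupancy and the further response to tryptophan fit this picture, although neither alone proves the sites empty. If you want a direct check, the calcium response should survive a prolonged EDTA wash.

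The method also assumes that a detergent-extracted receptor remains responsive. This one is a disulfide-linked dimer with a large extracellular binding domain, and reaching 90% shows that nearly all the analysed population can respond. Detergent may still shift the exact equilibrium.

You can conclude that 10 mM calcium is sufficient, in this buffer and without added amino acid, to make the active conformation predominant. Tryptophan stabilizes it further, raising the active-to-inactive ratio from about 2.3 to 9, roughly fourfold. These data do not establish whether tryptophan alone suffices, what happens at physiological calcium, or whether G proteins are activated. Tryptophan in EDTA and a calcium titration with and without it would address the first two.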